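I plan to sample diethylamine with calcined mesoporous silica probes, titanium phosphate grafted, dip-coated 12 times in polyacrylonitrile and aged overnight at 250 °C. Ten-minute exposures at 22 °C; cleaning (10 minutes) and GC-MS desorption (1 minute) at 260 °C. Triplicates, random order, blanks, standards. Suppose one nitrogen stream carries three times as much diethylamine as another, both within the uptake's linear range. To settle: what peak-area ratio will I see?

My starting point is that, at fixed exposure time, temperature and flow, uptake in the linear range is proportional to concentration. The ratio changes only if something treats the two exposures differently.

I first wonder whether repeated heating to 260 °C damages the coating. The silica has already been calcined at a much higher temperature, and titanium phosphate is an inorganic graft with no organic tether to burn off. Some phosphate hydroxyl groups could condense, and polyacrylonitrile does cyclise at these temperatures, but overnight ageing at 250 °C should have completed most of that change. Short periods only ten degrees hotter should add little. To turn a ratio of three into two, capacity would have to fall by a third specifically for the richer samples. Gradual ageing in a randomised sequence would instead add modest scatter, and the standards would show the drift.

I also consider whether one minute releases all the diethylamine from acidic sites. It may not, but a constant recovered fraction cancels in the ratio. Carryover or a fixed loss to active sites would matter more. For example, a residual signal equal to a tenth of the smaller peak would give 3.1 divided by 1.1, or about 2.8. Cleaning lasts ten times as long as desorption, so I expect less residue than that, and the blanks will reveal it. A large fixed loss would be hard to reconcile with proportional standards. The nitrogen streams also offer no competing bases to displace the analyte.

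I expect a blank-corrected peak-area ratio of about 3 to 1, with the richer stream giving the larger peak. Ordinary probe and injection variation might put the measured value at roughly 2.7 to 3.3, and the plan can stand as written.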